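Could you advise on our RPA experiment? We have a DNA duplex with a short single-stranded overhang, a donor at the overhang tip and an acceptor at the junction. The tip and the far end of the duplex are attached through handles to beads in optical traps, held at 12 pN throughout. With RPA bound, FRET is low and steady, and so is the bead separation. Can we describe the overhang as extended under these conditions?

Yes. Low FRET can mislead when a free tip loops toward a part of the duplex away from the acceptor, and then you would compare acceptors at several positions. Your tip is pulled away from the duplex at 12 pN. Looping back even a few nanometers would cost many times the thermal energy, so extra labeling positions are unnecessary. Confirm that you have a single tether and an active acceptor, apply your normal intensity corrections, and report the overhang as extended at that force and your time resolution.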